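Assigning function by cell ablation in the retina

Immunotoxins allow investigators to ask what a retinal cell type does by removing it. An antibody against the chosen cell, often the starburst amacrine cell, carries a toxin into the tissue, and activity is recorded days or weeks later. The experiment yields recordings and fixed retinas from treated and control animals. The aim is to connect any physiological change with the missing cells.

Conventional validation shows selective staining and then counts the target, its neighbors and ganglion cells. Its weakness is that living cells elsewhere may also take up the toxin and die. Horizontal cells can be almost eliminated by a starburst-directed conjugate, although most ganglion cells remain and photoreceptors seem undisturbed. This is documented only narrowly, so each conjugate, species and age needs its own examination.

Cut vertical sections at the recording age, matching eccentricity. Stain for ChAT, for Brn3a, and above all for a marker of several classes that includes horizontal cells, such as calretinin or calbindin, after checking its pattern in controls. Measure thickness with DAPI. Count classes separately, including the horizontal cells lining the outer margin of the inner nuclear layer.

Express each loss as 1 − (treated density / control density), treating animals as replicates, and judge its size against the target's rather than by significance alone. Confirm surprises with a second marker. Where several classes are depleted, the preparation still models disrupted circuitry, but it cannot isolate the function of one.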